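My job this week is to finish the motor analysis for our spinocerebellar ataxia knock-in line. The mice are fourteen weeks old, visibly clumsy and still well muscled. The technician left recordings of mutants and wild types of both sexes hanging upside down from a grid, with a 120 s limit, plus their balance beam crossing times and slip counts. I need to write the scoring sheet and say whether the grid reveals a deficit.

The biggest decision is what it means when the hindpaws come away. My instinct says failed grip, but that could make the wild types look diseased. Healthy mice roam the grid and occasionally dangle by their arms. Clumsy mice with adequate strength tend to stay fastened and stop moving. Ours have kept their muscle, so I should plan for that pattern. With marked weakness I would lean on latency instead.

I'll have the files coded and give the scorer these instructions.

1. Mark a hindlimb release whenever the hindpaws leave while the forepaws stay on. I'll provisionally take more as better, and never sum these with errors.
2. Log plainly missed grasps and losses of grip that lead directly to falling under a separate heading.
3. Count stops while hanging and add up their seconds. I'll take higher values as worse. Typical stops may last under 3 s, so we'll try a 1 s minimum on coded pilot videos and then lock the threshold.
4. Note forelimb releases on their own, with no good or bad meaning assigned.
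5. Enter latency and whether the mouse reached 120 s. Two groups near that ceiling can still differ greatly in coordination.

If hang times are alike, I can compare raw counts. Otherwise I'll divide each count, and the immobile time, by that animal's seconds on the grid.

Next I'll compute Spearman correlations with beam slips and crossing time, for mutants and wild types separately, since pooling could produce a correlation from genotype alone. I expect releases to accompany good crossings and stops to accompany bad ones. Should releases track slips or early falls, I'll revisit calling them favourable.

That check matters because the approach has little validation across lines, ages or sexes. My report won't call the releases voluntary, and it will say that tiredness or less exploration could produce the same scores.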